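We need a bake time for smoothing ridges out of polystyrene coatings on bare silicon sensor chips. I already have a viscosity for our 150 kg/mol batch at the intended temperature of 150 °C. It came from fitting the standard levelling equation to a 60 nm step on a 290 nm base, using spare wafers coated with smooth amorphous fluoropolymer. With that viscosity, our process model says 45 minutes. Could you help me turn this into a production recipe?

Start nearer three hours, because your fitted viscosity is probably fourfold too low. On fluoropolymer, polystyrene above roughly 100 kg/mol slides even during slow levelling, with a slip length b of 300–350 nm, whose scale is monomer size times monomers between entanglements. Your chips will get no such help. Multiply the viscosity, and hence the bake time, by 1 + 3b/h₀. Here b ≈ 315 nm and h₀, the base plus half the step, is 320 nm, giving about 4. Before fixing the recipe, confirm the viscosity by levelling an identical step on bare silicon.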